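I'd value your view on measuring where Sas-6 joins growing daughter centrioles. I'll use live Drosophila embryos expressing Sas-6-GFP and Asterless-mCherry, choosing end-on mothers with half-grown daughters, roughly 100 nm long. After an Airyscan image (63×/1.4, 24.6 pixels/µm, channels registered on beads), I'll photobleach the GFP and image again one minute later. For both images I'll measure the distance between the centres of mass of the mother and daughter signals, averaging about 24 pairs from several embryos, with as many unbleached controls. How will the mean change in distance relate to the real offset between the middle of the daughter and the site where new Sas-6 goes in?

Your daughters are shorter than the Airyscan resolution of roughly 140 nm, so it is fair to ask whether the two ends can be told apart. However, you are locating a centre, which can be done much more precisely than resolving two objects. Addition at either end should move the GFP centre by about 50 nm, or 1.2 of your 41 nm pixels, in opposite directions. Even with a rough uncertainty of 30 nm per pair from dim recovery, movement and tilt, 24 pairs give a standard error near 6 nm, or 9 nm after comparison with controls. The scatter would need to be several times worse to confuse the two ends.

Growth during the minute also matters a little. If the daughter adds roughly 10 to 20 nm, the new signal is a thin band whose centre lies 5 to 10 nm outward of the original addition site. Proximal addition would then give a raw change of about −40 to −45 nm, and distal addition about +55 to +60 nm. The unbleached daughters' centres move outward by the same 5 to 10 nm, so subtracting your controls removes this.

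Finally, fly mothers retain a cartwheel, and any maternal GFP counted as daughter would pull the prebleach centre inward. With end-on mothers, though, it sits in the middle of the Asterless ring, roughly 200 nm from the daughter's centre, so you can keep it out of the daughter measurement or fit it separately.

I expect the control-corrected mean change to track the real offset in both sign and approximate size, to within roughly 10 to 20 nm. A decrease of about 50 nm means that Sas-6 joins at the proximal end, an increase of about 50 nm means the distal end, and clear recovery with no shift suggests incorporation centred on the middle or spread along the length.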